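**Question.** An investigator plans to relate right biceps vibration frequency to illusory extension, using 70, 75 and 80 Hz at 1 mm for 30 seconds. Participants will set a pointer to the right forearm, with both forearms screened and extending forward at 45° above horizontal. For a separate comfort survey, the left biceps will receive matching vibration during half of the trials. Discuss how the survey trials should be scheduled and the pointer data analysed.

**Model answer.** Two procedures are being treated as unrelated because they involve different limbs, although those limbs are aligned and report to one brain. Where a percept depends partly on how two sources differ, an intervention on either source is an intervention on the percept.

The survey is therefore a second experimental factor. Its vibration makes the left spindle signal resemble the right, which is probably why it diminishes the illusion. If survey trials cluster at 80 Hz, they could flatten a rising frequency curve or create a false decline. If they are scattered and ignored, they will lower the means and inflate the variance.

A pointer response does not isolate one arm's position sense. With parallel forearms, vibration of the other biceps reduces illusory extension by roughly 2–3°, which could rival the differences sought here. The left forearm should therefore be turned outward by about 90°, still at 45° elevation, throughout. On the limited evidence available, this leaves a reduction of about 0.5°.

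Survey trials should be divided equally among the frequencies, with at least three repeats of all six combinations in random order. Rests must last until baseline judgements recover. Each illusion is calculated as the baseline angle minus the vibrated angle, and the repeated-measures analysis should include both frequency and left vibration, so that any remaining influence is estimated separately.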